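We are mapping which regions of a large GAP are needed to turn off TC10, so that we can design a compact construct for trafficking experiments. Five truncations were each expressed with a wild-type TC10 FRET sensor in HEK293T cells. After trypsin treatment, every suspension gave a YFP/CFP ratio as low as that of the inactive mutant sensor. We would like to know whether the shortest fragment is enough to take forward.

Remeasure the fragments in attached cells, beside sensor alone, before choosing one. The reason follows from what makes a ratio low.

Define R as blank-corrected emission at 527 nm over that at 475 nm, with excitation near 433 nm. Scale it against identically prepared mutant sensors:

S = (R − R_inactive)/(R_active − R_inactive).

The value you observe is then

S_observed = S_start − loss from the fragment − further loss from harvesting.

For overexpressed TC10 in attached HEK293T cells, S_start is about one, and trypsinization can remove essentially all the activity that a fragment leaves. Working and dead fragments thus both finish near zero. That baseline suits a search for GEFs, but cannot identify a functional GAP fragment.

Reading monolayers in their wells eliminates the harvesting term, so S_alone − S_fragment measures the fragment's effect. Require sensor alone to be near one and p50RhoGAP to lower it, then take the shortest fragment that reliably lowers S across at least three independent transfections. The harvesting loss is established only for this sensor and line, so compare both preparations if you change either.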